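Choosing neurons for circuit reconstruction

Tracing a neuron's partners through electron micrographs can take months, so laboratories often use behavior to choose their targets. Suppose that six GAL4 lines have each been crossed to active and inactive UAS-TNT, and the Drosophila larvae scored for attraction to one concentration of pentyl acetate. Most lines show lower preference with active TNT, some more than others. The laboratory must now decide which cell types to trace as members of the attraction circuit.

Every apparent hit shares the active TNT strain, which may depress attraction without a driver, even after backcrossing. Inactive TNT cannot reveal this, so irrelevant cells could be traced. Evidence across odors is lacking, which makes a local check necessary.

Cross both TNT stocks to the background strain. Find the lowest dose at which these offspring and the driver-with-inactive controls are strongly and equally attracted, then retest the candidates alongside them. Trace only cells whose silencing lowers preference significantly below both their inactive control and driverless active TNT.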